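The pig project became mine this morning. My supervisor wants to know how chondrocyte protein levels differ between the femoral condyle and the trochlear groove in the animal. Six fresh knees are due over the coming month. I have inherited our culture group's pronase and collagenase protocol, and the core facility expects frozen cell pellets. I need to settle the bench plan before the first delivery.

That protocol was written to keep cells alive, which I don't need. Live cells would have all night to adjust to the flask, and I'd expect hundreds of proteins to shift, mostly upward. I considered a short digest with cycloheximide, but stopping synthesis leaves signaling and proteolysis running. Unstable proteins would simply decay.

So the change that matters is to fix the cartilage straight after dissection. About 1.5 g of fragments from each site will sit in 0.1% paraformaldehyde at 4°C for 2 hours, followed by a PBS wash. I mustn't use our 4% histology solution undiluted, because heavy crosslinks could trap both cells and protein.

Cell release still works after that. My medium will be high-glucose DMEM supplemented with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin. The fragments get 0.1% pronase for an hour at 37°C, then a night shaking in 0.1% type I collagenase at the same temperature. Next morning, I pass everything through a 100 µm strainer, spin for 5 minutes at about 300 × g, and wash repeatedly in PBS. Snap-frozen pellets go to −80°C.

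I'll ask the core to lyse them in 5% SDS with 50 mM triethylammonium bicarbonate, protease inhibitors and nuclease. Reduction, alkylation and acidification precede S-Trap digestion, using one part trypsin to ten parts protein by weight for 2 hours at 47°C. I can hope for some 7,000 proteins with data-independent acquisition.

The first few knees will double as my check, with matched portions fixed before or after digestion so that both meet fixative. I'll require a 1.5-fold difference and Benjamini-Hochberg adjusted P under 0.05 in paired tests of log2 intensities. I want BNIP3 and CDKN1C preserved, and much less HMOX1, NOS2 and MMP3, in the portions fixed first. If that fails, I'll mince finer and reach the fixative faster. Transcripts occasionally move the other way, so qPCR won't substitute.

When I compare the two sites, I'll describe the profiles as approximately native. Their match to undigested tissue is untested, and surface proteins may still be cut.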